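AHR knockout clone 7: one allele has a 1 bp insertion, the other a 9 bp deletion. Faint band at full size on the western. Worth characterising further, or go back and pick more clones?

I'd pick more clones and keep clone 7 frozen as a backup. The 9 bp deletion is in frame, and AHR missing three amino acids would run at full size, so that is the likeliest source of the band. Even a little functional receptor can give substantial induction. Contaminating wild-type cells or a cross-reacting band are less likely.

1. Screen another 12 to 24 clones by sequencing, with ICE or TIDE analysis. Keep two or three with only frameshift alleles and no band.

2. While they grow, treat clone 7 and parental cells with vehicle or 100 nM FICZ for four to six hours, then run CYP1A1 qPCR. Clear induction rules it out as a knockout. A flat response beside a strong parental one would make it a useful supporting clone.

3. Recheck its reads for wild-type sequence, which would suggest a mixed clone or an extra AHR copy. Subcloning can fix a mixture, but won't remove the in-frame allele.

4. If the band also appears in unresponsive, fully frameshifted clones, try an antibody against another epitope.

If the same deletion keeps turning up, microhomology is probably favouring it, so switch guides. Should the original pool be gone, retarget clone 7 with a new guide in an early coding exon, such as exon 2.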